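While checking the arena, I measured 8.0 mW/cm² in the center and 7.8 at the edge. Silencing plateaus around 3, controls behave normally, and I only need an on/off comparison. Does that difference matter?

No, that difference doesn't matter, so go ahead with the arena as it is. The edge is only 2.5% dimmer than the center, which is very even illumination and about the variation you can get just by repositioning the sensor. Both readings are also at least 2.6 times the intensity where silencing plateaus, so animals should be silenced equally well wherever they go.

Since your controls behave normally, I'd keep the current setting, which leaves a comfortable margin for LED drift. Record both readings and the wavelength for your methods, and measure again if you move the light or change the lid or diffuser.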